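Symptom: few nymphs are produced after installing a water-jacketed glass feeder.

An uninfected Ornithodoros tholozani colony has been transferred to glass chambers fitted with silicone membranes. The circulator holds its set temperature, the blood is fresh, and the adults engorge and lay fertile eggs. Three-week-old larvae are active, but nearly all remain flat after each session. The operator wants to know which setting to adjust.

Take the larvae off the feeder and immerse them in blood. They appear too small to attach to membranes, which adjusting the circulator will not fix, but they tolerate submersion and engorge that way.

At 14–32 days after hatching, put five into 100 µL of heparinized bovine blood in a microcentrifuge tube at 35°C overnight. Afterwards, wash them three times in phosphate-buffered saline, dry them on tissue, and house engorged larvae individually in ventilated tubes. The optimal duration is unknown, so record it and confirm moulting in a small batch first.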